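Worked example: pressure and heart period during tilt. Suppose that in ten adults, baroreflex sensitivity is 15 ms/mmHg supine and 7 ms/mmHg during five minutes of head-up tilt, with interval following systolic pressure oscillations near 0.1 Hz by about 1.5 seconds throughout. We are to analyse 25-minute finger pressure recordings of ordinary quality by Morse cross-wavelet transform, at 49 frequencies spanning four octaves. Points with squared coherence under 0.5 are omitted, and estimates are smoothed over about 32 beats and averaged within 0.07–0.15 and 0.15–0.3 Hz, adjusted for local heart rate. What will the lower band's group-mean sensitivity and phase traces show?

Let's start with what we actually measure. The finger waveform supplies both systolic pressure and pulse interval, and the transform gives us the amplitude ratio and timing of their shared oscillation. At 0.1 Hz a cycle lasts ten seconds, so a 1.5-second lag is 54 degrees, or about 0.94 radians. Adjusting for local heart rate keeps that oscillation in our lower band when tilt shortens the beats.

Could we get this signal without any change in heart period? Pressure alters pulse transit time, which enters an interval measured at the finger. But only the beat-to-beat change in transit time contributes, giving roughly 1 ms/mmHg or less at this frequency. That is small beside 7 or 15.

What if there were no coupling at all? Our 32 beats span only about three cycles, so some noise would pass the 0.5 coherence threshold and yield a sensitivity. We would then see patchy estimates with phases scattered across time and subjects. Here we have a real oscillation with a consistent lag, and tilt usually strengthens the pressure oscillation. Selection may bias the gain modestly, but it should neither create nor hide a twofold fall.

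Could smoothing erase the dip? The window lasts roughly 25–30 seconds, and the wavelet adds a few cycles of blur. We should expect transitions spread over roughly a minute, leaving several minutes of plateau.

So we should see group-mean sensitivity near 15 ms/mmHg, falling to about 7 during tilt and recovering on return to supine. The edges will be rounded and may begin slightly before the posture change because the window looks both ways. Phase should stay approximately flat near 54 degrees with pressure leading, its sign depending on our convention, with perhaps brief disturbances as the table moves.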